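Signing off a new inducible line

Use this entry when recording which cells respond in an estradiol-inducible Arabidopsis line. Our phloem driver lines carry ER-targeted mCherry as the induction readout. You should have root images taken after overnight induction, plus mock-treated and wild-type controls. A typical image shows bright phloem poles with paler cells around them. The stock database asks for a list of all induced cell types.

Most people start by listing everything brighter than the controls. However, the construct can also make free mCherry, which enters neighbors through plasmodesmata and mimics weak induction.

1. Take thin, magnified sections through the pale cells' nuclei, exposing for them, because overviews hide localization.
2. List cells showing a network and a ring around a dark nucleus, because ER protein generally stays put.
3. Mark cells with only nuclear and cytoplasmic signal as probable recipients, since free protein travels. Weak induction remains possible.
4. Confirm with ER-targeted CFP at comparable sensitivity, because additional mCherry lines share the flaw.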